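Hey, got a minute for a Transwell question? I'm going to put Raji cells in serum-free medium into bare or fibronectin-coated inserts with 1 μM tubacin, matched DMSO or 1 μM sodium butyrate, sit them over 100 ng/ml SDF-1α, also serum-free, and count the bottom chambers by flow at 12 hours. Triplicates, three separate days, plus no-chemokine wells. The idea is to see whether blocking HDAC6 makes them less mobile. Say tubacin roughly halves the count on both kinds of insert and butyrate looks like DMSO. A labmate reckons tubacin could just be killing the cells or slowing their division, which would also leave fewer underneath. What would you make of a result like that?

I'd read that as tubacin reducing migration. Your labmate's alternatives are unlikely to explain a drop that large in 12 hours.

Raji cells double roughly once a day in full medium, and more slowly without serum. Even at full speed, controls would increase only about 1.4-fold during your assay, so an immediate, complete division block would lower the count by about 30% at most. In serum-free medium, with only partial slowing, the difference would be much smaller.

For killing to explain it, something approaching half the cells would have to die or be dying early enough to miss the count. Tubacin at 1 μM is a low working dose, and substantial killing generally takes higher concentrations or longer exposure. Leaving out serum can raise the free drug concentration, so I wouldn't claim there will be no death, but death on that scale should be conspicuous as shrunken cells and debris in the scatter plots you're already collecting. Use the same intact-cell gate throughout. Serum starvation and solvent exposure themselves are shared with your DMSO wells.

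Seeing the same reduction on bare and coated inserts suggests that the effect doesn't depend on the fibronectin coating. Your no-chemokine wells will help you describe it further. If they have enough cells to count and fall proportionately, that points to general motility, whereas a drop only with SDF-1α points to the chemokine response. Butyrate looking like DMSO is expected, since it spares HDAC6, although at 1 μM it also says little about other HDACs, which need something near millimolar.

Express each day's counts relative to its DMSO control and treat the three days as your replicates. If they agree, you can say tubacin roughly halves Raji migration towards SDF-1α on both surfaces, consistent with HDAC6 supporting their movement.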